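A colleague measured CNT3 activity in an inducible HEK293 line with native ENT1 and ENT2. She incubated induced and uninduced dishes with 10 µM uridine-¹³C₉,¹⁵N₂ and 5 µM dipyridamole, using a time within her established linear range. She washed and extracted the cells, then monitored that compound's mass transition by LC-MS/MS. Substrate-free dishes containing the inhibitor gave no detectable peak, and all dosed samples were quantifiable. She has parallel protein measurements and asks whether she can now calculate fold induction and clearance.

She can go ahead with both calculations, and the dipyridamole can stay.

The concern with this inhibitor arises when an assay measures ordinary uridine. The supplied compound and the cells' own are then indistinguishable, and blocking both equilibrative transporters can raise the uninduced signal enough to narrow the ratio. Retention of endogenous uridine is the suspected reason, although it has not been demonstrated.

Her substrate is eleven mass units heavier than ordinary uridine, and she monitored its own transition. Any native uridine held in the cells falls outside that channel, as her empty blanks confirm. The signal therefore comes from what she added, and there is no reason on this account to repeat the work with a milder inhibitor.

The analysis follows the usual steps.

1. She should convert each peak response to picomoles of labelled uridine per dish, using her calibration curve and extract volume.
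2. She should divide each amount by the incubation time and the matching protein measurement to obtain pmol/min/mg.
3. She should average the replicates within each group and report their spread. With no detectable blank peak, there is nothing to subtract.
4. Fold induction is the mean induced rate divided by the mean uninduced rate. Her controls are quantifiable, so the denominator is usable.
5. Clearance is (induced rate − uninduced rate)/substrate concentration. Dividing by 10 µM gives µL/min/mg protein, and the calculation is valid because she sampled during linear uptake.

Her report should state the label, inhibitor concentration and incubation time. It should also say that the values describe unchanged labelled uridine remaining in the cells, since phosphorylated products are not counted in that transition. If the assay becomes a routine batch check, its pass threshold should come from her own known-good batches run in the same way.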